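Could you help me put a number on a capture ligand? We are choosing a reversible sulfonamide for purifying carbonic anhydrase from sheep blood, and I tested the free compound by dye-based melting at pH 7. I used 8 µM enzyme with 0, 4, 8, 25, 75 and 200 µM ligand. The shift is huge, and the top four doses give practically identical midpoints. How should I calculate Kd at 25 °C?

Base your estimate on the zero-ligand midpoint and the earliest saturated dose. At equilibrium your top doses would melt progressively higher. A fit to all four explains their sameness by weakening the affinity, potentially by an order of magnitude.

1. Determine active enzyme, Pt, and add several doses between 4 and 16 µM to locate saturation.
2. Calculate the unfolding constant Ku at that dose's Tm from your zero-ligand midpoint, unfolding enthalpy and heat capacity change.
3. With that dose as Lt, solve Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku). Correct to 25 °C with the binding enthalpy and van 't Hoff equation. Keep higher doses for display only.
4. Weaken binding by repeating at pH 5, remeasuring the unfolding parameters.
5. Divide each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), where pKs belongs to your sulfonamide and pKz to the sheep enzyme's zinc-bound water. These intrinsic constants should match within about twofold, or the value remains unconfirmed.

Sluggish release may explain your plateau, but that is untested. The approach needs validating for your enzyme, so add calorimetry around pH 10.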